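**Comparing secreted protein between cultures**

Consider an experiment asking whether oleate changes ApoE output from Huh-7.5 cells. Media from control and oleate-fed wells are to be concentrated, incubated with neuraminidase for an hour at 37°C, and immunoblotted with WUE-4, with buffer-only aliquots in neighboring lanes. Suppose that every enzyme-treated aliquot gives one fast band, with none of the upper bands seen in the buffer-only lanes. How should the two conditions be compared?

The upper bands have collapsed completely in both conditions, which shows that digestion worked. Sialic acid reduces the WUE-4 signal from Huh-7.5 ApoE, so undigested samples can mislead when a treatment changes their sialylation. Here, any such difference has been removed before loading, and no further correction is called for.

Measure the enzyme-treated bands within the linear range of detection, subtract background and normalize to cell protein as usual. Divide the oleate value by the control value, and report that ratio with its variation across replicate cultures.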